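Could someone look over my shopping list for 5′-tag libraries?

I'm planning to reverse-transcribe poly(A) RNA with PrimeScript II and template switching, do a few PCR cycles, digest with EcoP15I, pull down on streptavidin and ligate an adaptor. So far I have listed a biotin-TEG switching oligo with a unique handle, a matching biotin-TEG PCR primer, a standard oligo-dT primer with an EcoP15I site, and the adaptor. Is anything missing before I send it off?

Change one item: the oligo-dT primer needs 5′ biotin-TEG too.

Your list makes sense if you think of the modification purely as a way to grab 5′ ends. However, you should expect the standard primer to leave you with byproducts that contain its own sequence, and adding biotin-TEG to its 5′ end suppresses them. People know this from working at the bench, and the mechanism hasn't been demonstrated. The bulky group might hinder the enzyme from switching templates at the primer's end, or it might interfere with later processing of the byproducts.

To cover both possibilities, use the modified primer twice. It goes into reverse transcription at 1.2 µM, alongside the same concentration of switching oligo. It then goes into the three-cycle PCR at 0.3 µM, alongside the same concentration of your matching biotin-TEG primer.

Yes, this means fragments from the poly(A) end can stick to the streptavidin. Your unique handle takes care of that. After ligation, run twelve cycles between that handle and the adaptor, and cut the band corresponding to both adaptors plus the tag.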